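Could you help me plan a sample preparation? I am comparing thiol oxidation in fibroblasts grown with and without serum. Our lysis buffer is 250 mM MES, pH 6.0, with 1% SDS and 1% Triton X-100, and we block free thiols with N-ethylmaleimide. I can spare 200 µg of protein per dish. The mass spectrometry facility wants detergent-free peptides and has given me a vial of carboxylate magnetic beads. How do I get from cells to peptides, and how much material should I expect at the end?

Use SP3, in which ethanol drives protein onto those beads, and keep your lysate at pH 6.0. You can expect about nine tenths or more of the protein to bind.

Most protocols call for pH 7 or above, and the negative charges on both beads and SDS-coated protein seem to promise heavy losses. However, ethanol probably weakens detergent binding and aggregates the unfolded protein, while concentrated buffer screens the charges. Raising the pH is unnecessary, even with N-ethylmaleimide (NEM) present, and gives up a condition chosen to limit artificial oxidation.

1. Lyse with 100 mM NEM, leaving it out of your total-thiol controls. Shear the DNA, which otherwise hinders binding, and incubate for 30 minutes at 55 °C.
2. Bring 200 µg of protein to 200 µl with lysis buffer. Add 40 µl of beads at 50 µg/µl and mix for five minutes.
3. Add 400 µl of absolute ethanol, for about 63% overall. Shake for five minutes, leave on the magnet for two, and save the liquid.
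4. Rinse the beads twice with 80% ethanol.
5. Digest on the beads in 50 mM HEPES, pH 7.7, with 2 µg each of trypsin and Lys-C. The pair misses fewer sites than trypsin alone.
6. Collect the peptides, elute once more and pool.

On your first sample, multiply the saved liquid's protein concentration by its volume and divide by 200 µg to get the unbound fraction. Make the standards in the same mixture of buffer and ethanol. If loss is well above 10–20%, examine assay background, ethanol fraction, bead amount and shearing before you suspect pH.

Quantify peptides separately. You may finish with around 100 µg even when binding works well, because washing, digestion and elution each take a share.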